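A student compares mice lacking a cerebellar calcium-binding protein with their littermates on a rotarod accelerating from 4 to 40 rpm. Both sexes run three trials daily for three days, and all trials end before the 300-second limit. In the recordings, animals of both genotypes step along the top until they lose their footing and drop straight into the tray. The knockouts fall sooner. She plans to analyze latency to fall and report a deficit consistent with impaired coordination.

**1. What would a hasty conclusion from fall times get wrong, and when?**

It could blame coordination for a difference in holding on. That happens when mice cling and ride around with the rod, and one group lasts longer afterward. Such data need the first rotation time, rotation count and fall time from each trial, to show where the groups separate.

**2. Does that concern apply to her animals?**

It does not. Her recordings show both genotypes stepping until they drop. With no passive rotations, walking time equals total time, and the time remaining after a first rotation is zero for everyone. Splitting the trials would return the numbers she already has.

**3. How should she proceed?**

She should follow her plan, analyzing latency to fall by genotype and sex with trials as repeated measures, and giving the difference with its confidence interval. Earlier falls here mean less time keeping pace, which is consistent with impaired coordination. She can assess motor learning separately from improvement across trials.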